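Dear student,

Paired pipette recordings are meant to reveal which neurons are connected. In rat hippocampal slices, though, they can miss many excitatory connections, possibly because fluid spilling from the pipettes silences them. Inhibition still looks healthy, offering false reassurance.

Likewise, a tagged fragment used to follow yeast prion aggregates can abolish the size difference between mutant and normal aggregates, although both strains receive it. The mechanisms are unproven, but each probe seems to disturb some of its targets more than others. Keep that in mind for your experiment.

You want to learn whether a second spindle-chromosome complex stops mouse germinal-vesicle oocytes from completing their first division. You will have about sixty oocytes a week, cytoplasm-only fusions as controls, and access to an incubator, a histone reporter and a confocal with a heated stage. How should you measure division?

The tempting choice, filming everything, acts on cells while they work, and a shared disturbance cancels only if both groups respond equally. The microscope would be your pipette or tracer, and thriving controls could mislead as healthy inhibition does. Whereas those probes hide something real, filming could manufacture an arrest, since added chromosomes may sensitize immature oocytes to it.

So don't rely on matched movies. Divide each week's transfers and controls between microscope and incubator, keeping reporter, medium and timing alike. Count polar bodies in all four groups at the same hour, then check segregation by chromosome spreads. Be particularly wary if filmed controls lag, and blame the transfer itself only for the shortfall found in the incubator.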